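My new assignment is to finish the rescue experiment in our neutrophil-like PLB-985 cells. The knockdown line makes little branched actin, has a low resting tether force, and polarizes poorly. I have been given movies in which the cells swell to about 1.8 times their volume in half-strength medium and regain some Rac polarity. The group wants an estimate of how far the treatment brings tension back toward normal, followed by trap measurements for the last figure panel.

Most people would start by scaling tension up with the swelling and citing the recovered polarity as confirmation. I am tempted too, but neither observation measures tension. These cells carry folds that can apparently flatten at almost no extra force.

I should work out the area first. Treating the cell as a sphere gives 1.8^(2/3), or about 1.5 times the starting surface. That extra 50% fits comfortably within a neutrophil's reserve of roughly 100%. My estimate is therefore no recovery, with a force ratio near 1.0. The knockdown's low baseline does not change this, and I expect the parental cells to stay flat too.

I must still check, because other groups report mixed outcomes and unfolding is an inferred explanation. I will pull a tether from each cell before and after dilution, at the time polarity returns. I will measure volume separately on the same coating and schedule, and run isotonic exchanges as shams.

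A flat result has to mean something. If a 20% force increase is the least that would matter, I need enough pairs for the confidence interval to exclude 1.2. Inhibiting Arp2/3 in parental cells will show whether I can detect a real change. Smaller or fleeting rises will remain possible.

Next I will calculate T = F²/(8π²κ) from force F and bending rigidity κ. If κ holds constant, a force ratio of 1.2 means a tension ratio of 1.44. I will call it apparent tension, since cortex adhesion contributes.

If we need a condition with higher tension, I will step through stronger dilutions, looking for the point where force climbs and excluding damaged cells.

Unless I measure a rise, the legend will say only that swelling partly restored polarity. Curvature, shape and osmotic side effects would all remain candidates, and I would next confine the cells in isotonic medium to see whether deformation alone helps.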